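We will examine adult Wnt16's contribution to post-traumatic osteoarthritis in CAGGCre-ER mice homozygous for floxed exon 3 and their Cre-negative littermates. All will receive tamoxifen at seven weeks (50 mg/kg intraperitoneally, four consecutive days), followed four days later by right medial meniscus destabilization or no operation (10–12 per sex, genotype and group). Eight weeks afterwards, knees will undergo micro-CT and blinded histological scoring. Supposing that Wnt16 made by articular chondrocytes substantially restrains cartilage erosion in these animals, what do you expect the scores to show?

Histological scores respond to proteoglycan loss, fibrillation and erosion, rather than to Wnt16 itself. Destabilization supplies the injury, so a genotype difference requires that Wnt16 be lost while damage develops.

Poor deletion in avascular cartilage could hide that difference. However, tamoxifen and its active metabolites are small, lipophilic molecules that reach chondrocytes from synovial fluid, and mouse articular cartilage is only roughly a tenth of a millimetre thick. The CAG driver is broadly expressed, and four doses in young mice should give substantial, if incomplete, recombination. Masking a large effect would require many chondrocytes to escape, or existing protein to remain active for weeks. Neither is likely, and deletion should also blunt any new Wnt16 production after injury. Measuring exon 3 transcripts in cartilage would confirm this and would matter most after a negative result.

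The same signal could also arise outside cartilage, since deletion is body-wide and Wnt16 supports cortical bone. Altered subchondral support might influence erosion, although it would have to be considerable to outweigh substantial chondrocyte protection. Micro-CT and the unoperated knees will help assess it. This limits attribution to a cell type more than it changes the predicted direction. Tamoxifen's own skeletal effects are shared by both genotypes.

If Wnt16 offered no protection, both operated groups would score similarly above their unoperated controls. Eight weeks usually produces mild to moderate damage, leaving room to detect worsening.

Under the stated assumption, operated Cre-positive mice should therefore score higher than operated Cre-negative littermates, chiefly on the medial tibial plateau and femoral condyle. Unoperated knees should score low in both genotypes, giving a genotype-by-surgery interaction. Males will probably show greater damage and a clearer separation than females.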